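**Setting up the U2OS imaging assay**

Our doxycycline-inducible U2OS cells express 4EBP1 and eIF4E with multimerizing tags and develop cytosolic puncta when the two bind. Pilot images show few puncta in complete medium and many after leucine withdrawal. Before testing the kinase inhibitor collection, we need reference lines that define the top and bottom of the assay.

Puncta in this reporter remain responsive to mTORC1 after T37, T46, S65 and T70 become alanines, probably through unmapped sites. That mutant therefore understates the maximum and, as a counter-screen, can discard true inhibitors.

1. Make the top reference by replacing every 4EBP1 serine and threonine with alanine, since guessing one extra site is unreliable. An alanine-substituted RAIP motif is a less characterized alternative.
2. Make the bottom reference with Y54A/L59A, which prevents binding and should expose unrelated aggregation.
3. Mutate only the serines and threonines outside the four major sites. A normal response argues against mutation-driven clustering.
4. Apply vehicle or 50 nM Torin1 for about 12 hours. Include the four-site mutant, because experience across labs is mixed.
5. Score the percentage of cells exceeding ten puncta within matched fluorescence bins, since expression affects clustering. Count about 50 cells in each of three replicates. Accept the top reference only if both treatments score equally high.
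6. Blot endogenous phospho-S6K and phospho-4EBP1 for hits, because phosphatases also influence puncta.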